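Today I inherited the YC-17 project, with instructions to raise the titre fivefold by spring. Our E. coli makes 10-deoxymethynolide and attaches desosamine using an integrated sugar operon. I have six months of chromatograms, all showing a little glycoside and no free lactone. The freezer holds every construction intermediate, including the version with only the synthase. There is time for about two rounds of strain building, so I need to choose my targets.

Total lactone output can plunge when sugar genes are added, even while every molecule gets glycosylated. My chromatograms therefore cannot clear the sugar supply. I will grow the synthase-only stock alongside the producer and calculate (YC-17 + free lactone) / (control lactone), all in moles per litre. If that is well under one, my first round will remove whichever of rmlC, wecDE and vioAB we have, sparing rmlA and rmlB. Closing those precursor drains might give tenfold. That estimate rests on little evidence, so triplicates against the parent will decide.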